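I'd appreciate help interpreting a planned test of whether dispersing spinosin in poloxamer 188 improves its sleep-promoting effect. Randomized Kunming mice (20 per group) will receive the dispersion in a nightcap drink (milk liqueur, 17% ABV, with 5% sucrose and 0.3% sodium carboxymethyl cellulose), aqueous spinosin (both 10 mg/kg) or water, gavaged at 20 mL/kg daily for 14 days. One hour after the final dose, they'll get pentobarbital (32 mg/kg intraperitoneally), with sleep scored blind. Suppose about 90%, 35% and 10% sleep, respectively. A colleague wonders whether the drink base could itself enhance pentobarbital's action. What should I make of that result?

If I credited the dispersion and turned out to be wrong, where would the error have entered? Water at 10% would show that the pentobarbital dose was near threshold, and aqueous spinosin at 35% would look like a modest drug effect. Both controls would look fine, yet neither contains the liqueur.

So I need the alcohol dose. At 17% by volume, 20 mL/kg delivers 3.4 mL/kg of ethanol, or about 2.7 g/kg. That is a sedating dose in mice, and much of it will remain an hour later. Ethanol strongly enhances barbiturate hypnosis, so it could plausibly produce the whole rise to 90%. The milk, sucrose and thickener are minor by comparison.

Could fourteen days of tolerance remove the problem? Adaptation and enzyme induction might blunt it, but I wouldn't expect them to abolish an interaction at this dose.

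I think your colleague is right. The extra sleep most likely reflects ethanol plus pentobarbital, and it cannot show that the dispersion improves spinosin. I would give both spinosin preparations in the same alcohol-free vehicle, with a poloxamer-only control. If the nightcap is essential, I would add base alone and plain spinosin in base, lowering the pentobarbital dose enough to leave room for a difference.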